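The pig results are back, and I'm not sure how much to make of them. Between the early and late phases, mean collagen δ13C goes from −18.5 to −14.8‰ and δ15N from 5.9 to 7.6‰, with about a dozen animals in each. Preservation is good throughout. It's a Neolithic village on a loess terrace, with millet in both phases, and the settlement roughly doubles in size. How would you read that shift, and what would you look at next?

I would read it as pigs becoming more dependent on people, eating more millet and household waste as the village grew. A 3.7‰ shift is substantial. Taking roughly −21 and −7‰ as pure C3 and C4 collagen values, it suggests a rise from about 20 to 45% C4-derived protein, so they still ate plenty of other food.

The 1.7‰ rise in δ15N fits scraps and excrement, but manured millet could produce it equally well. Wild C4 weeds could also contribute, since in dry grassland they can be naturally higher in δ15N than C3 herbs. Before inferring manuring, subtract that offset times the rise in C4 share. Assuming 2‰ (try 0–5‰), weeds could explain about 0.5‰, leaving most of your rise. Penning is plausible, though these values alone don't demonstrate it.

Plot the individuals first. If the early group splits into two clusters, you may be seeing fewer wild boar in the later sample instead of a change in feeding. Check that against molar sizes, and make sure the late group isn't weighted towards suckling piglets or a single pit.

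I would spend the next measurements on five to ten deer per phase and several bulk samples of charred millet from each. Stable deer values would argue against environmental change, while a matching δ15N rise in millet would favour manuring. If millet stays level, waste feeding becomes likelier. The wild C4 offset doesn't hold everywhere, so check whether deer δ15N rises with δ13C. Dogs or humans would then show whether pigs were converging on the household diet.

Should the pattern hold, look for earlier slaughter and a higher share of pig bones, which would strengthen the case for intensified husbandry.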